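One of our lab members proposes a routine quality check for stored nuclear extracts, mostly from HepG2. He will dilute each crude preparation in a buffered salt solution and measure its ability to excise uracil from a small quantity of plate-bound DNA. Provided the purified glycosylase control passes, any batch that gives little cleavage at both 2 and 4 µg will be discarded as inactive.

This rule would throw away good material. Under these conditions, fully active HepG2 extract suppresses uracil excision, and the larger load only aggravates matters. The purified control passes regardless. Cutting the load will not rescue the test either.

With competitor DNA, both proposed loads fall in the proportional range. Batches from other cell types need a range of loads tested with and without competitor before rejection. He should rewrite the protocol so that every reaction, controls included, starts with 1 µg/ml herring sperm DNA, and judge the HepG2 batches on that basis.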